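How can a working reagent miss an abundant target? Lung cancer cells can stain negative for the surface protein DLL3 although the tumour responds to a drug against it. The stain recognises the protein's inner tail, which altered splicing possibly changes, while the drug binds the outer portion.

Similarly, an enzyme used to detect galactose at the ends of sugar chains leaves certain zebrafish chains untouched. Their last galactose sits on another galactose, an arrangement that resists cutting, although ordinary standards digest normally.

Each reagent needs one local structure, and its controls contain only the form that has it.

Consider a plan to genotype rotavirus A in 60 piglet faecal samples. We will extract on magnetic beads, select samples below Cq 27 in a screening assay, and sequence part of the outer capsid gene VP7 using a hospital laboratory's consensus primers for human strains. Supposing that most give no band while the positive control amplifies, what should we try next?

The primer sites correspond to the protein tail and the chain end, and the human control to the ordinary standard. Pig strains that differ at those sites would drop out, leaving a survey tilted towards strains resembling human ones.

Swine influenza supplies a precedent. Universal haemagglutinin primers, validated mainly in birds, can miss most European pig swabs, including strong ones, probably because they fit poorly. Adding a pool of one short-amplicon pair per swine lineage brings total recovery to roughly three quarters. Neither that figure nor that explanation can be assumed for rotavirus.

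First, therefore, amplify another segment from the failed extracts, and align the primers against recent regional pig strains. Amplifiable RNA and mismatched sites would support the suspicion. In that event, resist ordering a more degenerate consensus pair. Design one short-product pair per circulating lineage, with few degenerate positions and closely matched 3′ ends. Pool them, starting at 0.2 µM per primer, and pilot on a known sample of every lineage.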